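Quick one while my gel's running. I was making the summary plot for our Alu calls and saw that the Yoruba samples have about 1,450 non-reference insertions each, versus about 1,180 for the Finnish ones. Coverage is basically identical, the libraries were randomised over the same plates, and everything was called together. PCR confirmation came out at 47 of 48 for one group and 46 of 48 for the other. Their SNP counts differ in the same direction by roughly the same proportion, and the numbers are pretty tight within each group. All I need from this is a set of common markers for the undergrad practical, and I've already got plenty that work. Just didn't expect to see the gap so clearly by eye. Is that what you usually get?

Yes, that's the expected pattern. African populations carry more genetic diversity, while the ancestors of Finns lost some in the out-of-Africa bottleneck. The reference also contains more European than African ancestry, so more Yoruba insertions count as non-reference.

Your gap of about 23% is in line with the usual difference in SNP counts, as your own data show, and with matched coverage and 96 to 98% confirmation there's nothing to troubleshoot.

Go ahead with the markers you have. The plot would make a nice slide for the practical, too.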